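Dear student,

Anyone harvesting the tiny magnets that certain bacteria grow would expect well-washed product to contain only the magnets' iron. Whole cells, though, can persist through the washes, and probably contribute enough iron to flatter a poor extraction. An elemental total says nothing about which compartment supplied it.

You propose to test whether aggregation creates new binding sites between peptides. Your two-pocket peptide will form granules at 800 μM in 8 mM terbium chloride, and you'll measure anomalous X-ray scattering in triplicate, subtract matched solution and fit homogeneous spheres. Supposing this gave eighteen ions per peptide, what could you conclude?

You would also be assigning an entire element to one compartment, which then inherits the contents of any others. Bound terbium matches the freed magnets, while salt that probably builds up inside granules matches the cells' iron. Your subtraction removes only the bulk solution, and the fit can overshoot roughly tenfold. Eighteen would suggest metal-rich granules without demonstrating any new sites.

Whole cells can be spotted under a microscope, whereas this salt is inferred. So add a peptide-free TbCl₃ phase beside the peptide–terbium phase and water, and take your ratio from the peptide phase alone. Scan chi-squared across that ratio while refitting everything else. Then assay washed pellets by ICP-OES and ultraviolet absorbance, trusting them over the fit if the scan is flat.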